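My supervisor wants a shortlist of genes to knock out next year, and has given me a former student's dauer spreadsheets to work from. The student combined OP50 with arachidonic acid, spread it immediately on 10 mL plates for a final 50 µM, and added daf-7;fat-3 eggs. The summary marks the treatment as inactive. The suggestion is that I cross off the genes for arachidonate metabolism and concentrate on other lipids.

I cannot cross them off yet. Those plates received the free acid, which can fail by this route even though the same concentration of methyl arachidonate reduces dauers. A year of knockouts would rest on a possible delivery problem. Repeating with the sodium salt probably would not settle it, since salt and acid become identical in buffer.

First I will make 100 mM methyl arachidonate in ethanol. Mixing 5 µL into each plate's bacteria right before seeding gives 50 µM over 10 mL of agar. Alongside, I will run matched ethanol, the old free acid, and 90 nM Δ7-dafachronic acid to confirm that rescue is possible. Every plate gets 13 µM cholesterol and 80–100 eggs, followed by 72 hours at 20°C.

Even partial rescue by the ester keeps those genes on my shortlist, particularly as a product such as 2-arachidonoylglycerol or anandamide may be the active molecule. I will demote them only if the ester fails while LC-MS/MS of washed worms confirms delivery.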